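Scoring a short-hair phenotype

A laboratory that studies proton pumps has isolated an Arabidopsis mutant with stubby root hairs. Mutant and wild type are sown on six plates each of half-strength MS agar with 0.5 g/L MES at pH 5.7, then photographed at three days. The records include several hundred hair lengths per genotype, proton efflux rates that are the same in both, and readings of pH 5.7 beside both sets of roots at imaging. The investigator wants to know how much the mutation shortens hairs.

Standard plates can mislead when one genotype pumps out extra protons. Its roots overwhelm the weak buffer, and the acidified agar shortens their hairs, so a parallel set with 10 mM MES is needed. Here, however, proton efflux is equal and the agar beside both genotypes remains at pH 5.7. Medium acidification cannot explain the difference, and the existing plates are suitable. Average the hair lengths within each seedling and then within each plate. Report mutant minus wild type with a confidence interval, using plates as the replicates.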